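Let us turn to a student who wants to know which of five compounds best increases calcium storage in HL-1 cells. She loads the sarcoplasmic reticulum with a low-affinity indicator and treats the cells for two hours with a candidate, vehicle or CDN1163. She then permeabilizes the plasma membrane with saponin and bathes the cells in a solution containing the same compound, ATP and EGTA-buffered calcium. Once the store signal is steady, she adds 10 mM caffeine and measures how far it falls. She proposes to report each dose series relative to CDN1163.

Can she use that reference? Recall when it causes trouble. In intact HL-1 cells with a cytosolic dye, caffeine releases the store, and the signal then falls mainly because the Na⁺/Ca²⁺ exchanger carries calcium out of the cell. Two hours with CDN1163 can make that fall many times slower. The exchanger is a suspect, although that is only an inference from the decay. Because lingering calcium may inflate the peak, in that experiment you score against vehicle and check half-decay in every well.

Now look at her preparation. The plasma membrane is permeable, so the bath sets the calcium concentration around the store, and her indicator reports what is inside it. Extrusion from the cell has no part in this signal. She can go ahead with her plan.

First, she subtracts background and takes the steady fluorescence before caffeine minus the plateau after it. Dividing that drop by the post-caffeine plateau allows for differences in dye loading. Call the result R.

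Second, she confirms that CDN1163 gives a clearly larger R than vehicle in the same session, since any reference needs a usable window.

Third, she calculates 100 × (candidate R − vehicle R) / (CDN1163 R − vehicle R), using the mean control values and one fixed reference dose.

Fourth, she plots this score against concentration and ranks the compounds by maximal effect and EC₅₀. She reports bell-shaped curves separately and withholds an EC₅₀ whenever there is no plateau.

Finally, remember that store content is a balance between uptake and leak. To attribute a fuller store to SERCA, she follows up with thapsigargin-sensitive ATPase activity in cardiac microsomes, as she would for any hit. For the question she asked, her comparison with CDN1163 is a reasonable answer.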